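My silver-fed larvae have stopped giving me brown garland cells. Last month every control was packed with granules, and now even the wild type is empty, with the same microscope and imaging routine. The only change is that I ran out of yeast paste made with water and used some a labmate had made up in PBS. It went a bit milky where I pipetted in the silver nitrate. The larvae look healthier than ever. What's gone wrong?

The PBS is almost certainly the culprit. Its chloride precipitates silver as insoluble silver chloride, which is the milkiness you saw, and phosphate can precipitate it too. Your larvae are therefore absorbing much less silver, which explains both the empty cells and their good health, since silver is mildly toxic.

Discard that paste and make a fresh batch with deionised water. Use your previous dose, or start with about 2 g of dried yeast in 3.5 ml of 0.005% silver nitrate. Dilute the silver before adding the yeast so that it spreads evenly, and keep the stock and paste in the dark. Don't try to rescue the PBS batch with extra silver, because the chloride is in huge excess. PBS is still fine for dissection.

To confirm, split some wild type larvae between the water and PBS pastes, feed for your usual time and image them together. Granules should return in the water group only.

If both groups stay empty, replace the silver stock, especially if a tip that touched the PBS paste went back into it or it looks cloudy or grey. A little food dye in the paste will show whether the larvae are eating. Repeat any experimental genotypes fed on the PBS batch, because their empty cells tell you nothing about uptake.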